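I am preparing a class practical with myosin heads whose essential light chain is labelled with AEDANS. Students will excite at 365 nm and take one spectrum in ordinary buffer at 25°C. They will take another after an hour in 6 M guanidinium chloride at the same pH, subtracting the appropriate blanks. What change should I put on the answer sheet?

Your treatment separates a labelled subunit from its partner, and in such cases the final colour depends on what shelter the subunit can offer by itself. In ordinary buffer, this light chain can actually be bluer free than bound, which is probably why heating the heads gives a blue step.

That shelter depends on the freed chain keeping some structure around the dye. In 6 M guanidinium chloride, both chains will be unfolded and dissolved, leaving neither a pocket nor an aggregate. Your students will be comparing a dye on a folded protein with one on an open coil in a polar solvent, which is the textbook case. Put down a red shift, explained by greater solvent exposure, and run the practical as written.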